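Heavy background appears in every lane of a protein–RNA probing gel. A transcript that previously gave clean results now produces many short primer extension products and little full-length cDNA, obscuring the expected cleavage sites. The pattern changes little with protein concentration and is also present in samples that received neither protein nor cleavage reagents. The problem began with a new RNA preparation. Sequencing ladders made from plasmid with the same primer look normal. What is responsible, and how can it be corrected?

The new RNA is most likely degraded, since the stops appear without treatment and the primer works on plasmid. Run about 200 ng on a denaturing gel, beside the old batch if any remains.

- If it is smeared or short, transcribe again from verified template with fresh RNase-free reagents, then gel purify. Chelate magnesium before heating, especially when inactivating DNase, because hot magnesium fragments RNA.
- If it is intact, suspect carryover of phenol, salt or EDTA inhibiting reverse transcriptase. Inhibition of a good template by added new RNA confirms this. Extract with chloroform, precipitate and wash twice with 70% ethanol. If stops persist, reanneal and extend at 50 to 55°C with a thermostable enzyme.

Store aliquots at −80°C, and confirm that untreated RNA gives mostly full-length cDNA before probing again.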